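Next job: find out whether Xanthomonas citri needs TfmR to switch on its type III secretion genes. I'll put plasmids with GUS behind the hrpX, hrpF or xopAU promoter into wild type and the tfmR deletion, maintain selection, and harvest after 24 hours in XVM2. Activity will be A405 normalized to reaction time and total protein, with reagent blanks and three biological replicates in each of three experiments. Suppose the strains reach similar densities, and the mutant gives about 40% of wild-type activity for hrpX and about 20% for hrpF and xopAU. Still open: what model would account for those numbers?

Let's draw the known cascade first: HrpG activates hrpX, and HrpX activates targets including hrpF and xopAU. Our mutant loses about 2.5-fold at the regulator's promoter and fivefold at its targets. That fits a defect at or above hrpX being passed down, since target output needn't fall in proportion to HrpX.

Could we simply be seeing less GUS from any promoter, through weaker general expression, fewer plasmid copies or faster enzyme loss? A uniform effect would lower all three reporters equally, so it can't explain 40% against 20%. To account for even the hrpX result, it would have to remove 60% of the activity per unit protein. Our strains reach similar densities, selection is maintained, normalization absorbs changes in bulk protein synthesis, and GUS is a very stable enzyme. A modest general effect is possible, but one that large is unlikely. A constitutive GUS reporter would measure it if we wanted to refine the fold changes.

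So our working model is that TfmR promotes type III gene expression upstream of HrpX. Without it, hrpX transcription falls, and hrpF and xopAU fall more steeply. TfmR is needed for full expression in XVM2, although some expression persists without it. The numbers don't tell us whether it acts at the hrpX promoter, through HrpG or through metabolism, and they don't require a separate action on the targets. We would next complement the deletion and express hrpX constitutively in the mutant, expecting the latter to restore both downstream reporters.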